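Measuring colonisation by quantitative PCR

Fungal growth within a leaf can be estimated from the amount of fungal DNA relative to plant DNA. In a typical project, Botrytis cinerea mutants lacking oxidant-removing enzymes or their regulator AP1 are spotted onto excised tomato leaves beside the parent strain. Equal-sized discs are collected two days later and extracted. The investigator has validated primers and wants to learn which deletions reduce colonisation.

The usual approach adds replicates on the same tissue and treats equal DNA yields as proof of dispensability. However, a sensitive instrument cannot recover a defect that the leaf scarcely exposes. Detached tomato can mask detoxification defects, and the supposedly normal ap1 mutant can be impaired on most hosts.

Build the comparison around several plants. Apply ungerminated conidia of every strain simultaneously to tomato and to attached bean, Nicotiana benthamiana and Arabidopsis, in three runs of five plants per host. Validate a plant reference for each species. Express fungal load relative to the parent within each host and run. Model strain, host and strain × host, accounting for run and plant, and give separate effects where the interaction is supported.

Next compare normal and RBOHD activation-impaired Arabidopsis. Calculate R = (mutant/parent load on impaired plants) / (mutant/parent load on normal plants), which discounts the parent's own gain. A confidence interval above one implicates host oxidants, provided the mutants are otherwise fit.

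The host ranking derives from limited lesion evidence. Measure lesions alongside DNA, and include attached tomato to check the effect of detachment.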